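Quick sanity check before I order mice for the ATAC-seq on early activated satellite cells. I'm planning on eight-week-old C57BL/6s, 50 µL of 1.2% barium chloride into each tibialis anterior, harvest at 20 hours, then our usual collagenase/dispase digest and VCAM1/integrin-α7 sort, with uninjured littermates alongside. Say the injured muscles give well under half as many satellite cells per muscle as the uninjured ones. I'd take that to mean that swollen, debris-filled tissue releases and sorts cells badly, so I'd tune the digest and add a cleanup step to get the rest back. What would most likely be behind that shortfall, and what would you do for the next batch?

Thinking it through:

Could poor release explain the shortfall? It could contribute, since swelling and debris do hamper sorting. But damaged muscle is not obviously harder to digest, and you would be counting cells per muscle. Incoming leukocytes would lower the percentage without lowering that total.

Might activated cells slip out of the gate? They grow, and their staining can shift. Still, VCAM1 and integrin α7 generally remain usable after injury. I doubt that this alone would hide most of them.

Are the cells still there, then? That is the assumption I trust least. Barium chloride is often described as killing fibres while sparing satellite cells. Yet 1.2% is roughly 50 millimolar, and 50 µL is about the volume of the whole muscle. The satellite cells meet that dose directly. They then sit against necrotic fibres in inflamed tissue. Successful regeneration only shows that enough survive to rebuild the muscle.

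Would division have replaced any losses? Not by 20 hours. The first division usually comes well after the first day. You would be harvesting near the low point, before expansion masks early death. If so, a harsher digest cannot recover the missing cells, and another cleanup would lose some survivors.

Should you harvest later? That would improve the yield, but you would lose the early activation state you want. Could you lose fewer cells in the first place? Pooling would fill the tube, but every nucleus would still come from a heavily depleted population. If the injection does the killing, its volume is the thing to change. Less fluid should expose fewer cells to the full dose.

The amounts and the effect on timing are experimental findings, and the evidence for them is limited. With 1.2% barium chloride, even 10 µL removes about half the satellite cells by 18 hours. Using 50 µL kills substantially more and delays the survivors' first division. The difference in proliferation fades by about day four, so a volume that suits regeneration studies can still distort yours.

What would your present route cost? You would spend mice tuning a digest to recover cells that no longer exist. You would then risk taking the chromatin of delayed survivors for normal early activation.

I think real cell death is the likeliest cause of the shortfall. For the next batch, keep the digest and the 20 hour harvest, but inject 10 µL of the same solution into each muscle. Confirm the loss with Pax7 counts on a few injured and control sections. Size the order from a small pilot, still expecting only a third to a half of the uninjured yield.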